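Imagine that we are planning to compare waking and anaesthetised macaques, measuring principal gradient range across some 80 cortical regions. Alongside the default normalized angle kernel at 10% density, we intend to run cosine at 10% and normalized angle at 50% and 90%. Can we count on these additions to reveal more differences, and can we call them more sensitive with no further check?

To the first question, yes. In such macaque data, cosine and higher density both yield significant narrowing in more anaesthetic conditions, which changing alpha does not. Greater sensitivity is the probable reason, but that claim takes a check, because noise can carry a marginal contrast over the line. Divide each state difference by its scan-to-scan standard deviation within animals. Look for consistently bigger effects, pointing the same way, in low-motion, well-connected scans. So we will fix our primary analysis now, report all four, and let that comparison decide what we claim.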